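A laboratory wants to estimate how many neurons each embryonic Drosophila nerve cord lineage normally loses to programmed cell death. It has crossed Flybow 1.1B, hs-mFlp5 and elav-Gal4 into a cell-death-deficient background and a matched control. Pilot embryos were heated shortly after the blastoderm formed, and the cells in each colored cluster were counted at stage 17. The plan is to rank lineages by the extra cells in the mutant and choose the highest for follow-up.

Give each genotype two separate cohorts, one shocked at stages 5–8 and one at stage 11. The need for both follows from how a count is produced.

A lineage enters the data only when one of its cells switches color. That appears to happen in the delaminated neuroblast rather than in the neuroectoderm. An early shock therefore leaves about a fifth of the lineages too scarce to rank, however much death they undergo. For a neuroblast that does switch:

Counted neurons = all surviving neurons − survivors from divisions before the switch.

The last term is often above zero even with early shocks, and it grows when an early lineage is shocked late. Comparing across cohorts could thus make a timing difference look like cell death. These facts lead to the following procedure.

1. Collect eggs for one hour at 25°C for each cohort and genotype.
2. Shock early cohorts about 2.5–3.5 hours after laying and late cohorts at 6–7 hours. Begin with 28 minutes at 37°C on sealed agar plates in a bath, and adjust until clones are separable.
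3. Limit further switching at 14.5°C, for 16–18 hours for early cohorts and 20 hours for late ones. Brighten them at 25°C for 5.5 and 2 hours, respectively.
4. Image live at matched ages within stages 16–17, using the default GFP for orientation. Identify clones by position and axon paths, and note absent cells against dye-labeled references.
5. Tally lineages by cohort, shifting the shock toward the delamination time of any that remain rare.
6. Subtract mean control size from mean mutant size within each lineage and cohort, taking early lineages from early cohorts.

The difference covers only the labeled part of each lineage. To include first-born cells, label single neuroectodermal cells with DiI. The switch timing is an inference, so check the tallies in both genotypes, and leave unrecovered lineages unranked.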